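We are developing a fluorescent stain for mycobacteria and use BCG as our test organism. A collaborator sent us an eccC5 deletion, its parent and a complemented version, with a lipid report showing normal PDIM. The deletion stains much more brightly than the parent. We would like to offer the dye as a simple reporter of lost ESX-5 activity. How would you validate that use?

Your dye may be reporting a separate envelope defect. BCG normally needs ESX-5 to grow, and in related species a leaky outer membrane lifts that requirement, so isolating deletions favours leaky clones. They can still make PDIM, which leaves your lipid report inconclusive.

Plate all three strains as soft-agar lawns, at least in triplicate, with discs carrying 200 µg ampicillin and 25 µg clavulanic acid. Applying this to BCG is an extrapolation, so first establish that the dose distinguishes your parent from a PDIM-negative or MspA-producing control. Once the lawns fill in, compare zone areas, π × (diameter/2)², against the variation between plates.

Watch the complemented version especially. If its zones stay enlarged like the deletion's, despite recovered PE_PGRS secretion, the lineage probably has an independent leak. Use ethidium bromide uptake to check marginal differences. If neither has enlarged zones, reconfirm the deletion. Enlargement in the deletion alone would point to eccC5.

Then stain all three. Only brightness that disappears on complementation can be credited to ESX-5, and a response in leaky cells may not hold in intact ones.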